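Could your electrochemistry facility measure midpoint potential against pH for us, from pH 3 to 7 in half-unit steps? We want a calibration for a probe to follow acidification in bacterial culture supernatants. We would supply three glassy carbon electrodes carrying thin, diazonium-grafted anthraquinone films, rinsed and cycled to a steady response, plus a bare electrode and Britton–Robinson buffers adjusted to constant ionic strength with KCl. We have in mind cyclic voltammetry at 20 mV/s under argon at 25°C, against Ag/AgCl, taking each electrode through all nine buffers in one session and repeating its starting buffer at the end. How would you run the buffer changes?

A thin anthraquinone film carries perhaps a few tenths of a nanomole per square centimetre and takes up two protons per molecule. Could that shift the surface pH? At 20 mV/s a peak passes in about five seconds, during which buffer diffuses roughly 70 µm. At usual Britton–Robinson strength, that layer can absorb around 100 nanomoles of protons per square centimetre per pH unit. The disturbance is about 0.01 unit, or under a millivolt, against expected steps near 30 mV.

Carryover is similarly small. Twenty microlitres clinging to an electrode is 0.2% of a 10 mL portion of comparably buffered solution, and an ordinary rinse makes it negligible. Constant ionic strength also limits changes in the reference junction potential.

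What about film loss or drift masquerading as a pH response? The films are covalently attached and already cycled to stability, the pH range is mild, and losing a little coverage mainly reduces peak height. A few millivolts of drift would be small beside a span of about 240 mV, and your return to the starting buffer would reveal it. There is little to gain from elaborate ordering or reconditioning between steps.

Which step is actually slow? A thin film should equilibrate within about a minute, whereas removing oxygen takes around ten. Oxygen matters because reduced anthraquinone reacts with it, distorting the peaks. Purging from scratch for all thirty film measurements would consume about five hours, so the argon is best applied to the waiting buffers while measurements proceed.

We would keep the nine buffers in capped vessels at 25°C, purged in advance, and take each electrode from pH 3 to 7 in order, then back to 3. At each change we would rinse the working, reference and counter electrodes with the next buffer, transfer them, purge briefly, and record under an argon blanket once successive cycles overlap. The bare electrode would follow the same sequence, and your design can run as proposed.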